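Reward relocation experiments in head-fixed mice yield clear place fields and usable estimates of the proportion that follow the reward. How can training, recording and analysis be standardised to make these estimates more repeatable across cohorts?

Standardise training history first, because experience can change the proportion of fields that follow the reward.

1. Use naive mice matched for age and sex, with the same belt length, cues, reward size and water restriction. Log total laps and every belt experienced, in order. Test on the first belt, since CA1 fields can mostly follow the reward on a second one, even after matched training. This varies between setups, so if you use a second belt, analyse it separately and check against your first-belt baseline.
2. Fix the training duration, say 10 to 14 days, and require about 100 laps per session with anticipatory licking.
3. Compare first relocations only. Record at least 40 laps on each side of a mid-session shift of fixed distance, resetting position each lap with a physical belt marker.
4. Keep the indicator, expression time and imaging depth constant, since deep and superficial CA1 cells differ in reward sensitivity.
5. Freeze the pipeline. Reasonable settings are a 2 cm/s speed cutoff, 2 to 5 cm bins, 1,000 circular shuffles and exclusion of the first ten laps after relocation.
6. Predefine the denominator and matching tolerance, such as 15 cm. Report belt-anchored, reward-following, remapped and lost fields against chance, separating out fields beside the reward.
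7. Treat the mouse as the replicate, and size cohorts from your between-animal variance.

Run a sham relocation on a split baseline session too, as it shows how much apparent remapping comes from noise and drift.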